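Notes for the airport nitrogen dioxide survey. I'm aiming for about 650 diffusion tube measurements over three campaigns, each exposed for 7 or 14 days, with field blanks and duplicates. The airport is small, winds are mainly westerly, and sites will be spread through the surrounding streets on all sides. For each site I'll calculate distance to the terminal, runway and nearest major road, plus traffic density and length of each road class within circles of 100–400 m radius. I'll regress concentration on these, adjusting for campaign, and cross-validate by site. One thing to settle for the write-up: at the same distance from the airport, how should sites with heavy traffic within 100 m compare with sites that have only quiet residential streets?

Road traffic emits nitrogen dioxide directly, along with nitric oxide that ozone rapidly converts to more of it. The resulting excess is greatest at the kerb and falls steeply over the first tens of metres, approaching background within roughly 100–200 m. A small airport should add a modest, more diffuse contribution in the surrounding streets, so nearby traffic should account for much of the contrast between sites at equal distance from it.

My circles count upwind and downwind roads equally, and with mainly westerly winds a road to the west will contribute more than an identical one to the east. Could that obscure the comparison? It would have to leave the busy sites receiving almost none of their local emissions. Each tube averages one or two weeks of shifting winds and calm spells, and buildings and vehicles mix the air across streets. With sites spread on all sides, roads will also lie at many bearings from the samplers. Ignoring direction will add some scatter, but it should neither erase nor reverse the traffic effect across about 650 measurements, so the circular buffers are adequate.

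At the same distance from the airport, and after adjusting for campaign, sites with heavy traffic within 100 m should have clearly higher nitrogen dioxide than quiet residential sites. A rough expectation is several to 15 µg/m³ more, with the largest differences beside the busiest roads.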